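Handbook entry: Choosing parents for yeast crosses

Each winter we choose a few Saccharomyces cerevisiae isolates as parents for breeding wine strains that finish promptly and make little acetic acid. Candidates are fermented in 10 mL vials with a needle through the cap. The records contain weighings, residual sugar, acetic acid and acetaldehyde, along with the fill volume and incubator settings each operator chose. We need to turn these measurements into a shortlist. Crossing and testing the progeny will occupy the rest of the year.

1. **Base the shortlist on unshaken vials holding 5 mL.** This is the most repeatable condition tested. Shaking adds scatter, probably through oxygen uptake, so a parent is more likely to be picked by luck.

2. **Rerun candidates that have only shaken records.** Shaking 5 mL usually lowers acetic acid and can flatter an isolate. Shaking 3 mL raises acetic acid and acetaldehyde far above wine levels and can disqualify a good one. Do not pool these records or approve them from mean CO2 curves, since either fill can track a larger shaken fermenter.

3. **Verify the condition locally.** The evidence is narrow, and other laboratories do not all agree. Run about four strains with six replicates per condition. For each trait, average the within-strain coefficients of variation (CV = 100 × standard deviation / mean). Sum these separately for kinetics and metabolites, and favor the lowest sums. Aim for a CV under about 3% for total CO2 loss. Repeat this for new vessels, other species or sugar above 220 g/L.

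4. **Start all candidates alike, so that differences reflect the yeast.** Inoculate sterile-filtered must at 2 × 10⁶ viable cells/mL, cap tightly, vent with a 26G needle and hold at 24 °C.

5. **Weigh two or three times daily.** Express losses in g/L and apply loess (span 0.45) to reduce weighing noise.

6. **Separate slow starts from slow fermentation.** Subtract lag, the time to 2 g/L CO2, from the times to 35%, 50% and 80% of theoretical CO2 (0.482 × initial sugar in g/L).

7. **Check the wines before ranking.** Require sugar below 1.5 g/L, because unfinished wines are not comparable. If acetaldehyde and acetic acid exceed roughly 80 mg/L and 0.6 g/L across isolates, suspect aeration.

8. **Choose parents whose advantage exceeds replicate scatter.** Smaller leads may vanish on retesting.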